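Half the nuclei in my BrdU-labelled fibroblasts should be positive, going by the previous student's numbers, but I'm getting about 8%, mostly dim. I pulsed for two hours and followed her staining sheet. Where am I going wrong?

Dim nuclei suggest inadequate DNA denaturation, which the antibody needs to reach BrdU.

1. Try fresh 2 M HCl for 30 minutes at room temperature after permeabilising, comparing 37°C alongside. Neutralise in 0.1 M borate, pH 8.5, for 10 minutes and wash well.
2. Fewer cells may be cycling. Use early passage cultures at about 50% confluence, and check her pulse length, as 50% is high for two hours in primary fibroblasts.
3. The BrdU or antibody may have deteriorated. Use fresh 10 µM BrdU and titrate the antibody.

Include a coverslip labelled for 24 hours and one without BrdU. If the long label is also dim, suspect staining or reagents. If it's bright, suspect slow growth or a difference in pulse length. EdU avoids denaturation if trouble persists.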